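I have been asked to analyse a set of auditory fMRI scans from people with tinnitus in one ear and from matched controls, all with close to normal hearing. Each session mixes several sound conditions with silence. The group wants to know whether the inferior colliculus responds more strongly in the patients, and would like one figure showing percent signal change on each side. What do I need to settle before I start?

The natural first move is to trace each person's colliculi, average the most active tenth of the voxels in each condition, and test the groups once. But in one-sided tinnitus, a patient excess found that way can stop being significant with a shared template and a fixed voxel set. A single run would not tell me whether I was describing tinnitus or my own choices.

The outline gets my attention first, since it probably counts for more. Swapping it is enough to move the left colliculus response, whichever ear rings. Hand tracings overlap the template well but are larger, and nobody knows which is nearer the truth. So I need both, and whoever does the tracing must not know who is a patient.

First I will settle on one voxel rule. For each person, I will run an F-test of all sound conditions against silence, keep the top 10% of voxels inside the outline, and express responses as percent change from those voxels' baseline. That is a practical choice with no claim to better accuracy, and at 2 mm it leaves only about three voxels per template colliculus.

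Next I will extract responses under both outlines, leaving that rule and the statistical model untouched. This takes no new scanning.

Then I will set the two patient-minus-control differences side by side with their confidence intervals. Comparing p-values would mislead me, because one can cross the threshold while the estimate hardly moves. Matching estimates with usefully tight intervals mean the result is robust to these outlines. Anything else means I report both as provisional.

Last, I will keep the outline still and make the same comparison between fixed voxels and voxels picked afresh for each condition.

The figure will show all four estimates for each side. I will call clear disagreement method-dependent, and write firmly that patients respond more only if that holds under both outlines and both rules.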